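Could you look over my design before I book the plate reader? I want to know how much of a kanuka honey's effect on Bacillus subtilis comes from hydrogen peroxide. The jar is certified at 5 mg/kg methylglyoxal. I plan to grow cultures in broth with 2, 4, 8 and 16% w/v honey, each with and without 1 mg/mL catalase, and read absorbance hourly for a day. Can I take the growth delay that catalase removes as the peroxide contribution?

Yes, your comparison will do the job. It needs extra care with honeys rich in methylglyoxal (MGO), such as manuka. Catalase at 1 mg/mL usually shortens the delay caused by reagent MGO in broth, so crediting its whole effect to peroxide could overstate that contribution. Whether this also happens within real honey is unsettled, but for those honeys I would add matched MGO cultures with and without the enzyme.

Your jar contains 5 mg/kg. Even your 16% dilution will hold only 0.8 mg/L MGO, which leaves no meaningful MGO inhibition for catalase to relieve.

Inoculate replicate wells at 1,000 CFU/mL, and include untreated, catalase-only and sugar-only controls. Confirm that the enzyme clears added peroxide from your honey broth. Read at 595 nm and find when each culture reaches 10% of maximal absorbance. At dilutions that slow growth without stopping it, subtract the time with catalase from the time without it. Report that difference, with its replicate scatter, as the delay attributable to peroxide, and go ahead without an MGO series.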